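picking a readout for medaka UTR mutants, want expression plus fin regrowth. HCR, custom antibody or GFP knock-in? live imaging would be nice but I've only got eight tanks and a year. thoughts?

I'd use HCR, and spend the tanks on the UTR mutants. It needs no extra lines, probes arrive within weeks, and you measure expression from the same untagged allele whose regrowth you're scoring. Its limitation is that it reports RNA, so it can miss a UTR effect on translation.

A custom antibody is the better addition if you expect translational control. Order it now, since it takes three to four months and may fail, but check first for a commercial one against a conserved epitope.

I'd skip the knock-in this year. At two to three months per generation, establishing it and then editing the UTR on that same chromosome would consume most of your time and space. The tag could also change protein stability or function. Even if tagged fish look normal, a slightly weakened fusion could hide an overexpression phenotype, so you'd still need untagged mutants for scoring regrowth. The knock-in is worth it only if live dynamics are the main question.

1. In months one to three, inject Cas9 with two guides flanking the element, sparing the polyadenylation signal. Meanwhile, optimize HCR on wild-type regenerates with about 20 probe pairs against the coding sequence, so both alleles are detected equally.
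2. In months four to six, outcross founders and identify F1 carriers, ideally for two independent alleles.
3. In months seven to nine, incross and raise F2s. Allow two tanks for stocks and three per allele, housing genotypes together until you need to identify them.
4. In the remaining months, amputate half the caudal fin in 10 to 12 homozygotes and as many wild-type siblings, matched for size and sex. Hold temperature constant and photograph at days 0, 3, 7 and 14. Collect expression samples from separate fish, adding qPCR for a firmer fold change.

Use a far-red HCR channel and a no-probe control, because medaka pigment cells autofluoresce. For a quick live readout, inject embryos with GFP mRNA carrying either UTR, plus mCherry mRNA for normalization. That takes days, needs no extra tanks, and shows whether the element affects protein output, at least in embryos.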